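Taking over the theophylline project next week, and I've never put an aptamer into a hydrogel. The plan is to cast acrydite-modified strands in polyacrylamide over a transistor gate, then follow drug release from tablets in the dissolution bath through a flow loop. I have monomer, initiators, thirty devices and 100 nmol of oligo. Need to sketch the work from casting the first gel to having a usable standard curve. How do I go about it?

Start by getting a thin gel to respond in buffer, then add the loop. Plan on dilution, because a 200 mg tablet in 900 mL gives about 1.2 mM, far above the aptamer's micromolar range. Also check whether your strand is the classic RNA, which needs RNase-free handling.

1. Allocate six devices to casting trials, six to controls and eighteen to calibration and tablets. Order a nonbinding acrydite strand and practise on glass without oligo.
2. Make 1 mM oligo aliquots. Fold at 70 °C for 3 minutes, cool, then add magnesium. A good starting buffer is 50 mM HEPES, pH 7.4, with 100 mM NaCl and 5 mM MgCl2.
3. Anchor the gel with methacrylate silane on oxide, or an acrylated disulfide on gold.
4. Degas 6% acrylamide/bis (29:1) with 50 µM aptamer, then add 0.1% each of fresh APS and TEMED. A 20 µL batch uses just 1 nmol. Cast immediately under a hydrophobic coverslip with 25 to 50 µm spacers and leave for an hour, ideally under nitrogen, since oxygen stops thin gels setting. Unpolymerised acrylamide is neurotoxic, so use gloves and a hood.
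5. Soak overnight, then equilibrate at fixed bias with an Ag/AgCl reference until the baseline settles.
6. Test 10 µM theophylline against caffeine and the control gel. Although neutral, it can signal by refolding the aptamer, probably through a capacitance change. Use three gels at 21, 25, 35 and 37 °C, recording the signed change from each temperature's blank. Temperature shifts the unbound fold, so some aptamers go silent or reverse their signal while still binding. If there's no specific response at any temperature, lower the NaCl or raise the aptamer loading. If it's slow, cast thinner.
7. Filter the bath stream and dilute it into binding buffer, starting around 1:500. Check the final pH. Hold the cell at a temperature where the response is strong and keeps its sign a few degrees either side, and bring both samples and standards to it, as temperature affects both folding and the transistor.
8. Run a blank and eight standards spanning 0.1 to 30 µM at the sensor, prepared in dissolution medium and passed through the whole loop. Use at least three devices on three days, fitting each with a four-parameter logistic.

Call the curve usable when independent checks read within 10%, washout restores baseline and the lag is shorter than your sampling interval. Confirm your first tablet run by UV at 272 nm.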